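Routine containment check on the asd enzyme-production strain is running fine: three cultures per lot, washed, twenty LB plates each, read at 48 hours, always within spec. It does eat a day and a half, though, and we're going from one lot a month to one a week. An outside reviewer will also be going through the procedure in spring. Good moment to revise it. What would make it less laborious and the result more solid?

I'd use fewer, larger plates, keeping the three cultures and total cell number, and check whether LB at 48 hours misses weak-walled or slow escapees.

1. Replace each set of twenty 90 mm plates with three 245 mm square dishes, or about seven 150 mm plates, bought ready-poured if possible. Cell density stays similar.
2. Count the washed suspension on DAP plates using spot dilutions.
3. Spike an extra plate of washed cells with about 50 CFU of the asd-positive parent to show that robust escapees would be recovered.
4. Report total CFU tested and an upper confidence limit. With no colonies, the 95% limit is three divided by that total.

Run both versions on three lots, with acceptance criteria written beforehand, so the reviewer has a documented comparison. Include escape and viable counts on osmoprotective agar (brain-heart infusion, 10% sucrose, 5 mM magnesium sulfate), since the effect on your strain is unknown. Read until counts plateau, restreak colonies on the medium that yielded them, and adopt whichever medium and read time give the highest confirmed frequency.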